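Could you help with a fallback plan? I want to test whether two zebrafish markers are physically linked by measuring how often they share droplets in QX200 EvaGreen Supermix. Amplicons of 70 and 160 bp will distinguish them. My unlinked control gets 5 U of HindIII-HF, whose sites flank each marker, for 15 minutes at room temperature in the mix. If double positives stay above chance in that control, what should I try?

Your control is defined by a treatment that you haven't seen work, delivered outside the enzyme's normal conditions. If such a treatment does little, control and sample remain the same material and naturally agree.

Markers on uncut DNA would keep travelling together. You might then dismiss their association as a droplet artifact and lose a real linkage.

I'd try temperature first. For reasons not established, HindIII-HF scarcely cuts in that supermix in 15 minutes at room temperature, recommended or not, but does cut at 37 °C. Test both, with 5.5 U and about 140 ng of DNA per 22 µL of 1× mix. On a gel, look for a smear like that of a digest in the enzyme's own buffer, keeping an uncut lane for comparison. Then repeat your control with the verified incubation before making droplets. If linkage explains the excess, double positives should fall towards chance.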